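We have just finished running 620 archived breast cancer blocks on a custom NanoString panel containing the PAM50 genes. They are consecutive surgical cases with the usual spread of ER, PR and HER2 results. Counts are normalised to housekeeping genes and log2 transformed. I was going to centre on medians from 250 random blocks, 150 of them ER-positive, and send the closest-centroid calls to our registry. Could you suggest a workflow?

A single pass would give the registry some labels decided by which blocks you happened to pick. Tumours lying almost midway between two centroids switch with slight changes in the medians, even after ER matching.

Use that pass only to sort all 620 cases into temporary groups. Next, work out every gene's average log2 count in each group, including the blocks outside your subset. Then average the group averages, giving each one equal say, and drop Normal-like from this calculation if it is sparse or sometimes empty. Take the resulting value away from the gene's original log2 counts and choose each tumour's highest Spearman correlation again. This baseline draws on the whole series without favouring its largest group.

On sequencing data, discordance between runs typically drops from about 5% to about 1%. The size of the benefit on your panel is uncertain, so compare final calls across ten fresh starting draws. Tell the registry which cases waver or are nearly tied. Keep the baseline for later blocks, provided they are measured and normalised the same way.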